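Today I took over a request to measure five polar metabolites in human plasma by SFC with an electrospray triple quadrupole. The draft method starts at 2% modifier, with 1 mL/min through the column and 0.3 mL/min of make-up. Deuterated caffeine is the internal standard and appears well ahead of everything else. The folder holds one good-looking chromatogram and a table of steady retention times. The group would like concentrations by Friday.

Concentrations rushed out with this draft could be much noisier than the metabolite signals themselves. My standard elutes in mobile phase that is mostly CO2, where the spray can pulse even with make-up running. The retention table cannot reassure me, because it says nothing about areas. With independent errors, the relative standard deviation of a ratio is about √(RSD(analyte)² + RSD(standard)²), so one unsteady peak would spoil all five results.

The main thing is to let the first metabolite set the starting percentage.

1. I will scout up to 50% modifier on a hybrid-silica diol column at 40 °C, using 20 mM ammonium formate in methanol. I need to see all five targets, since some organic acids and amino acids can go undetected this way.
2. I will work out the modifier level at which the first metabolite elutes, subtracting the gradient delay before reading the pump programme.
3. I will start a few points lower. If it needs 14%, that means 10%, which shortens the gradient too.
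4. I will inject spiked plasma extract about six times at the new start and six times at 2%, and tabulate RSDs for the raw standard area, each metabolite area and each ratio. If only early peaks scatter, pulsing is likely, especially if their UV areas hold steady.
5. I will confirm that the early metabolites remain resolved and that caffeine clears the solvent front. If it does not clear it, or the ratios scatter more than the raw metabolite areas, I need a standard that elutes among the targets. It must be isotope-labelled if plasma contains the compound.

I cannot promise how much this will help. The higher start rests on preliminary work with a single instrument, and our column and interface may behave differently, so my replicates will decide.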